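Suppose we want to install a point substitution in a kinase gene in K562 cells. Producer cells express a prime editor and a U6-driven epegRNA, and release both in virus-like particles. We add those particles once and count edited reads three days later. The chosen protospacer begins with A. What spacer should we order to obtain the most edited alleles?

Below saturation, edited fraction is approximately proportional to particles delivered × loaded editors per particle × editing rate × active lifetime. Nothing replaces decayed editor, so losses in loading and rate multiply. The customary extra 5′ G probably reduces loading and may slow nicking, costing around three- to fivefold at some sites. Therefore order exactly 20 nucleotides, either retaining the A or substituting G for it. Transcription also affects loading, so this argument cannot pick the winner, and evidence is sparse. Test both against the 21-mer at matched, nonsaturating particle doses.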